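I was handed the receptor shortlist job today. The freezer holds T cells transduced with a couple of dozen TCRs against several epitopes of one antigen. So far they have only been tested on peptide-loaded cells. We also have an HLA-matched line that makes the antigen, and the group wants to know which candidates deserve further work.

My first instinct is to put everything on that line and keep the responders. But what would a blank well tell me? The line might make too little protein for a receptor of modest avidity, or handle that particular epitope badly. Loaded peptide skips processing, so it cannot settle this. Nor can a control TCR against a neighboring epitope. I could lose an entire specificity without noticing.

So the targets come first. I need our line, a version expressing much more full-length antigen, and an unrelated cell type given the antigen and the right HLA. Each background gets an antigen-negative partner. I'll titrate TCR-positive effectors and record both IFN-γ and target survival.

I'll count a failure only where another TCR against the same epitope responds specifically. If a whole group stays quiet, I'll raise expression and try another background. Anything attacking antigen-negative cells goes.

The precedent for this is narrow, so I should check whether expression matters in our own line. Finalists will still need testing on disease-relevant cells.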